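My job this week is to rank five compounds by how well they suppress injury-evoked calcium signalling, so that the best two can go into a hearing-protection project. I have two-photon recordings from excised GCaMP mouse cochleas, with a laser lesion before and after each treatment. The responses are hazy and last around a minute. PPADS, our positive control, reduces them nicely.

The usual approach is to rank by percentage loss of fluorescence, but that could reward a compound that leaves calcium untouched. Injured cochlear epithelium can brighten without GCaMP, probably through cell shrinkage. This also takes about a minute and is reduced by PPADS, so our positive control cannot validate the readout.

Before ranking, I will request the same treatments in several indicator-negative littermates, as the signal comes and goes. Age, turn, depth, power, gain and lesion size must match. Each cochlea gets an untreated lesion and a treated one at a fresh site, while drug-free pairs reveal order effects.

I will subtract background and calculate ΔF against the 30 seconds before each lesion, then take untreated minus treated ΔF. Dividing by baseline would inflate the negatives. A compound advances only if its reduction in GCaMP tissue clearly exceeds that in negative tissue, and the original response follows GFP-stained cells and stands above the negatives.

This confound is sparsely documented, so I cannot borrow a correction factor. I have to measure it here.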